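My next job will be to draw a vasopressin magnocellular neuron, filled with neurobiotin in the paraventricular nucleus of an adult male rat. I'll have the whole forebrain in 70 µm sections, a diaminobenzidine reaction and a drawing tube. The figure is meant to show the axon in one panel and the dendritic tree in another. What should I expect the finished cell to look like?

The layout already contains a prediction: there is one of the first thing, and everything else is the second. Expectations like that tend to confirm themselves, since finding the expected item ends the search. I could pick out a thick beaded fiber curving past the fornix toward the median eminence, put the rest in the other panel, and get a familiar picture with too many dendrites and no central projections.

What the cell actually has is a matter of anatomy. These neurons can give off two to four axon-like processes from the soma or proximal dendrites, sometimes from one point. A medial one may run among the dendrites before descending beside the third ventricle. Few cells have been well filled, so I should be ready for several without promising any.

I'll therefore assign nothing to a panel until I've followed it to its end. After listing all the origins at 100×, I'll screen alternate sections outward until the label runs out, then process those between, allowing for a span that may exceed 1.4 mm. Label can disappear at myelinated tracts and return, so I'll search along them and inspect the preoptic area, amygdala and lateral habenula, drawing gaps as inferred connections. Independent axon-like processes, collaterals and ambiguous beaded processes will each get their own color and their own minimum count.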